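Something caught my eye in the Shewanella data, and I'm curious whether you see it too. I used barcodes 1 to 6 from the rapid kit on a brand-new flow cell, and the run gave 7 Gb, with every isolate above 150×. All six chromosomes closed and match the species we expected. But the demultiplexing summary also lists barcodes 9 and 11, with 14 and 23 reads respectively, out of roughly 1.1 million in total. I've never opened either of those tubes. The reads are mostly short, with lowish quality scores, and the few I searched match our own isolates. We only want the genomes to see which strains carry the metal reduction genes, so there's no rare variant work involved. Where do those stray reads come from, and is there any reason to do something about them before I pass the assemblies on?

Those are almost certainly your own reads with misread barcodes, and you don't need to do anything about them. The demultiplexer compares each read against every barcode in the kit, including ones you never used. The start of a nanopore read is often noisy, so occasionally a barcode picks up enough errors to resemble another and scrape past the threshold.

Everything you describe fits that explanation. The reads are short and of lowish quality, and they match your isolates. A new flow cell rules out carryover from an earlier run, and unopened tubes make a pipetting mix-up implausible. You also have just 37 reads in 1.1 million, or about 0.003%, which is ordinary background.

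A similar trickle will have been swapped among barcodes 1 to 6, but at over 150× the correct reads overwhelm it. It won't change the consensus or insert a metal reduction gene into a closed chromosome. I'd leave barcodes 9 and 11 out and pass the assemblies on, with no stricter demultiplexing or resequencing. In a future run, I'd only investigate if an unused barcode collected thousands of good reads, or reads from an organism you hadn't loaded.

For the gene comparison, call presence and absence from the assemblies, since a search of raw reads could turn up a stray hit from another strain. The mtrCAB cluster and its neighbouring cytochrome genes, including omcA, are the natural place to start, along with cymA. The multihaem cytochromes resemble one another and automatic annotation often names them vaguely, so compare the proteins with those of Shewanella oneidensis MR-1 and check the gene order. If one looks missing or frameshifted, search the assembly with tblastn and look at the reads over that spot before calling it lost, because a leftover small indel can make an intact gene look broken.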